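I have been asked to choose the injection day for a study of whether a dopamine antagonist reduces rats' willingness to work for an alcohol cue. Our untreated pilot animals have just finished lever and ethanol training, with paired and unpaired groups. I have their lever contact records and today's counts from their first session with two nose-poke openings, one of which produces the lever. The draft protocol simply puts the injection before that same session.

I need an effect for the drug to reduce, and with ethanol it may appear only on certain later days, perhaps only in sign-trackers, my lever-engaging rats. I'll extend the pilot to four daily unrewarded tests and follow active minus inactive pokes, paired minus unpaired. I'll plan corrected comparisons across days and between sign-trackers and other paired rats, then choose the day.

Brief habituation won't guarantee an earlier effect, and blaming exploration is speculation. The delay rests on one laboratory's work, and food cues elsewhere commonly work immediately, so I must check our timing.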